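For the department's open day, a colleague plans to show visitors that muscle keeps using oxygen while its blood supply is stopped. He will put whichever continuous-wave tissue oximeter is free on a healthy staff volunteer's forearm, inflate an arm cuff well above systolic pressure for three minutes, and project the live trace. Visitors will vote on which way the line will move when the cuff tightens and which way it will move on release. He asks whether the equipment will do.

It will. An ordinary continuous-wave tissue oximeter shows saturation going down during arterial occlusion and coming back when blood flow returns.

The choice of machine becomes important once a plan relies on how fast the line moves or when it crosses a particular value. On a resting forearm, the INVOS 5100C shows a fall roughly twice as steep as the time-domain hDOS does, so a countdown to 40% worked out for one would fail on the other. A plan of that kind needs figures from a matching instrument, probe and muscle, or a pilot of its own.

His visitors are voting only on direction, and the direction is the same on both kinds of device. A steeper or shallower line gives the same winning answers, so matching reference values would add nothing to the demonstration.

He should secure the sensor over the muscle belly, let the trace settle, and inflate to 50 mmHg above systolic pressure, checking that the finger pulse vanishes. After release, he should leave the display running so that everyone sees the rebound. My advice is to book whichever oximeter is available.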